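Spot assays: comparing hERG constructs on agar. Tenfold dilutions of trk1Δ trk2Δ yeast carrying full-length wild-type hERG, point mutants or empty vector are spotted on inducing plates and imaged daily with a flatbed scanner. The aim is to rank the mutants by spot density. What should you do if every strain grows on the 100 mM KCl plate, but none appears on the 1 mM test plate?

Calling these constructs inactive would be premature, since functional hERG also fails at 1 mM. It is a weak uptake route and generally needs about 5–10 mM KCl. Pour plates at 2, 5, 7.5, 10, 15, 20 and 30 mM, using one batch of agar because it can contribute potassium. Spot washed wild-type and empty-vector cells side by side. Rank the mutants just below the concentration where empty-vector spots emerge, provided wild type grows clearly there. Reports of rescue are inconsistent, so repeat this control comparison before trusting the ranking.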